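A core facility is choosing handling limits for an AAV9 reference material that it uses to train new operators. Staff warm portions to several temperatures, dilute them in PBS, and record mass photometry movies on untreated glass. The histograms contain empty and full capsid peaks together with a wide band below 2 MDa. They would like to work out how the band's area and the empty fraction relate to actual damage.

Landings register as positive masses and departures as negative masses. Fleeting capsid contacts apparently generate small signals of either sign. Hence, band counts = real small species + blank + contact background. The last term requires capsids and varies with adhesion, so neither buffer nor unheated material cancels it. Heating suppresses it in rAAV8 unless VP1/VP2 are missing, but AAV9 needs checking.

Therefore, calculate U = departures/(landings + departures) from mirrored capsid windows, and suspect background if both signed bands follow U. Confirm fragments by sedimentation and DNA by nuclease. Likewise, empty/(empty + full) grows when full particles vanish, so inferring ejection requires verified empty-free material or an internal standard.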